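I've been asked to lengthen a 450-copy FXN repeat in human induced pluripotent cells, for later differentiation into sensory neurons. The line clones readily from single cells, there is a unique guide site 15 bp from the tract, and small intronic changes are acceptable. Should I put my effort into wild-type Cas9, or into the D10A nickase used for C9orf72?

Losing cells at cloning would normally worry me most, but this line tolerates it.

I'm choosing a kind of damage in the hope that repair adds DNA. Such outcomes can change with the sequence, so a gentle treatment that succeeds at one target may do nothing at another. In mouse ES cells, nicking expands C9orf72 but can fail at both FXN and TCF4, for no known reason. I suspect it would give me tidy flanks and no longer allele.

In those mouse cells, one adjacent wild-type cut leaves most FXN tracts alone and adds 100–240 copies in roughly 3% of clones. Other labs' results are mixed and my cells are human, so I must check. I'll favour wild-type ribonucleoprotein but pilot both enzymes with the same guide, sizing about 100 clones each beside untreated subclones, and up to 300 if none expands. I'll scale up whichever gives gains confirmed by long reads.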